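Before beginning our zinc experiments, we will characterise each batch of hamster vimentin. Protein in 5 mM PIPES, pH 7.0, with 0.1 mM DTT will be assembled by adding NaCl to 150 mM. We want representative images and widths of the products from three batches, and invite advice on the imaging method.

The customary choice, negative staining, involves blotting and washing, so I considered whether the retained material would be typical. In brain scanning, dropping the shakiest frames makes a person's average movement look misleadingly small. Such bias requires a distinctive class that is preferentially removed. With vimentin, zinc-induced bundles are probably such a class, since they are conspicuous on unwashed slides and largely absent from grids.

Your batch tests, however, contain no zinc. NaCl produces single filaments, which grids display well and light microscopy cannot resolve. Go ahead with ordinary negative-stain electron microscopy. Adsorb, wash and stain as usual, photograph several fields per batch, and look for filaments about 10 nm wide.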